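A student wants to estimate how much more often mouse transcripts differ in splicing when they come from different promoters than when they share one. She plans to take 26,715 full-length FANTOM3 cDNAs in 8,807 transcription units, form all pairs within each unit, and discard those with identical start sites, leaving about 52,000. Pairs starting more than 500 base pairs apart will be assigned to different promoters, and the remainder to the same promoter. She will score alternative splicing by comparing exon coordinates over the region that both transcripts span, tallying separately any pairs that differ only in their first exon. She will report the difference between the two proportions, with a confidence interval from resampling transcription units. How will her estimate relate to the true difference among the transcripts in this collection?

The 500-base-pair boundary is a convention, since no particular distance separates one promoter from two. Some closely spaced promoters will be merged, and an occasional very broad start region will be split. For this to change the conclusion, a substantial share of the pairs would have to lie near the boundary, and their splicing would have to differ enough from the rest of their group that moving them shifted the proportions appreciably.

The scales involved make that unlikely. Start sites within one mouse promoter usually scatter over tens of bases, up to roughly one or two hundred in broad CpG-island promoters, whereas alternative promoters commonly lie thousands to tens of thousands of bases apart. A line at 500 falls sensibly between these scales, and moving it to 300 or 1,000 would leave most pairs where they are. Misassigned pairs would also tend to make the two groups more alike, slightly shrinking a real difference. A cutoff chosen in advance will not create an association if splicing is unrelated to start position.

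The scoring suits the question as well. Transcripts from different promoters often have different first exons almost by definition, but she compares only the region that both span and tallies first-exon-only differences separately, so these will not inflate the result. Pairs from the same transcription unit are not independent, and resampling whole units allows for that. Because she uses every eligible pair, the point estimate has no sampling error for the collection itself. The interval describes how much it would vary across comparable sets of units.

Her estimate should therefore closely match the true difference among pairs with distinct start sites in this collection. She can report both proportions, their difference and its interval as planned, stating the 500-base-pair definition alongside them.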